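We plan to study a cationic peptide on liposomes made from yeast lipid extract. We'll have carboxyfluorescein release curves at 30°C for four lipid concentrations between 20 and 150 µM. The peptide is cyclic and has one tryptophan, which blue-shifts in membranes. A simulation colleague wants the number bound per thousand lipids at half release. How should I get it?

It would be tempting to extract that count from the activity curves. But a cumulative effect reports everything needed to produce it, so a binding constant inferred from one probably contains more than binding.

Here the effect is dye loss. With cationic peptide on anionic vesicles, equal-leakage analysis can give apparent partition coefficients severalfold above tryptophan values, even with tidy lines. The evidence is narrow, and for yeast lipids this is only a suspicion, but your colleague could end up simulating an overloaded bilayer.

Determine free peptide spectroscopically. Reproduce each half-release incubation without dye, excite at 280 nm, and subtract liposome-only spectra. Fit two log-normal bands, holding the free band's position and width to those of a buffer standard. Convert its amplitude to concentration against that standard, subtract from total peptide, divide by lipid and multiply by a thousand. Treat each condition separately, as partitioning can change non-monotonically with both peptide and lipid.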